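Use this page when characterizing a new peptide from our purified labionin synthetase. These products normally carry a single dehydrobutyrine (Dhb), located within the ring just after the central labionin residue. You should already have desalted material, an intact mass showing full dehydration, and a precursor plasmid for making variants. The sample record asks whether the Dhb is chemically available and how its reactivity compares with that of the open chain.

1. Verify labionin first, because thiol uptake cannot distinguish activated Dhb from residual dehydroalanine. Require no iodoacetamide labeling, sparse in-ring fragmentation, and labionin in the derivatized hydrolysate by LC-MS.
2. Change the ring-forming serines and cysteine to alanine for an open-chain reference. Confirm its dehydration by mass, since linear Dhb may never label.
3. Replace or protect any histidine that the enzyme could add to Dhb, as that addition is invisible by mass. Leave threonine alone, because changing it can redirect cyclization.
4. React 10 µM peptide with 10 mM β-mercaptoethanol (20 mM Tris, pH 8.0, 37 °C). Gentle conditions preserve rate differences.
5. Record the +78.01 Da fraction, f = adduct/(adduct + unreacted), at one and five hours, assuming equal response. Compare k = −ln(1 − f)/t to check for steady kinetics.
6. Do not fail verified material for heavy labeling. Although the quaternary carbon suggests shielding, the ring can raise conversion more than tenfold, probably by distorting Dhb. Support comes from a single scaffold, so measure each new position or ring type.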